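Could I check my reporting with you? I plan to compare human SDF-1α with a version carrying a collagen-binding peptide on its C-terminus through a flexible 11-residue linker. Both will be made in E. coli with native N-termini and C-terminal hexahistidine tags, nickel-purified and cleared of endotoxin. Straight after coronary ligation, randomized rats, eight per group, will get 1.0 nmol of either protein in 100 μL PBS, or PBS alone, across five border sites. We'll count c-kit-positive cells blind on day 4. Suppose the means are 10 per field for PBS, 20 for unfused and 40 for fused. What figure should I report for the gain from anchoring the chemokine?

The comparison isolates anchoring only if the two preparations are otherwise alike. The first concern is that the added peptide could disturb folding or receptor binding. SDF-1α engages CXCR4 mainly through its N-terminus and core, however, and this design preserves the native N-terminus and places the peptide at the opposite end on a flexible linker. Any impairment would tend to understate the benefit. To explain the higher count without anchoring, the fusion would need to be substantially more potent in itself, which is unlikely. A side-by-side chemotaxis assay would confirm comparable activity.

The histidine tag also does more than permit purification. It can carry traces of nickel, and it shields the native C-terminal lysine from carboxypeptidase trimming. Both proteins share the tag and the purification, so neither effect should create a twofold difference. Endotoxin has been removed, and the PBS group accounts for the vehicle and needle injury.

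Finally, basic chemokines stick to tubes and syringes, and the two proteins might stick unequally. Each dose is 10 μM, roughly 10 μg of protein, whereas small plastic surfaces would typically take up a fraction of a microgram. That is far too little to explain the result, and dosing by moles already allows for the fusion's extra mass.

The appropriate comparator is therefore the unfused protein, and the figure to report is a twofold increase in c-kit-positive cells on day 4, from 20 to 40 per field, with its confidence interval and the PBS mean of 10 alongside. The increase above PBS is threefold, 30 against 10, which can be added if explicitly labelled as background-subtracted, although that ratio is less precise. The gain is reasonably attributed to the collagen-binding fusion, and the cells should be described as c-kit-positive, since that marker alone does not establish stem cell identity.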